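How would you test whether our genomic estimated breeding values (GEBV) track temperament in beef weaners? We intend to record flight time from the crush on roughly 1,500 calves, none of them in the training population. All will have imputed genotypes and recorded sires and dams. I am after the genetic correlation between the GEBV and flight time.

Use a bivariate animal model, and let REML estimate a residual variance for the GEBV as well as for flight time. Your calves will carry both records, so fit the residual covariance alongside the additive variances and covariance.

The shortcut of zeroing the GEBV residual forces its heritability to 1, whereas beef data with imputed genotypes and recorded parents can yield estimates down to about 0.4. Two more parameters make any such gap visible. Divide the GEBV's additive variance by its total, and quote that heritability with your genetic correlation, giving standard errors for both.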